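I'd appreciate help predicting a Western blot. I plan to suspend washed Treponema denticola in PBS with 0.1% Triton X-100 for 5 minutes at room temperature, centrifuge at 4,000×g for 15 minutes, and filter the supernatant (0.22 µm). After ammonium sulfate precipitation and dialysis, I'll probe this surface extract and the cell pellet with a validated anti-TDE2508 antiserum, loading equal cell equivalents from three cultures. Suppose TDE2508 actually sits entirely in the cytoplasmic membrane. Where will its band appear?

The band should appear in the cell pellet, with little or no signal in the surface extract, in all three cultures.

A brief exposure to 0.1% Triton X-100 preferentially removes the spirochaete's fragile outer membrane, releasing its proteins and some periplasmic material. The protoplasmic cylinder, comprising the cytoplasm, cytoplasmic membrane and peptidoglycan, remains largely intact and carries TDE2508 with it when it sediments.

Triton can dissolve cytoplasmic membranes, so you might wonder whether some of the protein will escape. Substantial release would generally need more detergent, a longer exposure or already damaged cells. Five minutes at this concentration should release a trace at most. The 0.22-µm filter also removes most cylinders that escape the spin, limiting carryover.

Although ammonium sulfate precipitation concentrates the extract, loading equal cell equivalents keeps any minor leakage in proportion. The pellet lane should therefore show a clear band at the expected size for TDE2508, beside an extract lane that is blank or very faint.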